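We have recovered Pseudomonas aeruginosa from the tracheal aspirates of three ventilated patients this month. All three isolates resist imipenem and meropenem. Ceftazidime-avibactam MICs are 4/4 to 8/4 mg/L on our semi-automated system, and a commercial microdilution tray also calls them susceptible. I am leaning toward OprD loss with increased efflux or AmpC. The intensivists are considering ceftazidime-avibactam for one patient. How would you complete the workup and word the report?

An MIC reflects what an enzyme can do in the test medium, and metallo-β-lactamases (MBLs) need zinc to work. Media for both your methods may contain only about 0.02 mM, apparently too little for some producers to show resistance. In P. aeruginosa, expect a few percent to a tenth of MBL gene carriers to test susceptible. Your explanation may be right, but it needs a direct check.

1. Word the interim report as "MBL less likely, not excluded".

2. Test all three isolates for NDM, VIM and IMP by PCR or lateral flow before ceftazidime-avibactam is started. This step matters most.

3. If any is positive, tell the intensivists that its susceptible result is unreliable. Clinical response is uncertain, since infected tissue can also be short of zinc.

4. Check enzyme activity in any positive isolate, or in all three if you lack those assays. Suspend each in broth with and without 5 mM EDTA, add a 10 µg meropenem disk to each tube, and incubate for four hours. Move the disks to a susceptible E. coli lawn overnight. Provided the tube without EDTA shows carbapenemase activity, a zone gain of 5 mm or more with EDTA indicates an MBL. A serine carbapenemase in the same isolate can mask the gain.

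5. Sequence any gene that yields no activity, because a truncation could explain the susceptibility without involving zinc.

6. Where the enzyme is active, repeat the MICs in replicate with and without zinc sulfate, trying several additions from about 0.07 to 0.17 mM. Include control strains and growth controls. Resistance often emerges, but its absence does not exclude an MBL. The evidence comes from few isolates and test systems, so rely on your own paired results.

Keep the supplemented MICs out of patient reports. Those media are unvalidated and may distort results for other drugs.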